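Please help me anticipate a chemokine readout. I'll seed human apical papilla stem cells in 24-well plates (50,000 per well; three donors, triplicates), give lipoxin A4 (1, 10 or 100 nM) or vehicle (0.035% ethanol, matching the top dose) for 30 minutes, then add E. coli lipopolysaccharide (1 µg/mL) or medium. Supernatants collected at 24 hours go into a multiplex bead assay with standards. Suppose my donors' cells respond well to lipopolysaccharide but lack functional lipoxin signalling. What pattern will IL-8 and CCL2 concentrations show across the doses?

Lipopolysaccharide drives IL-8 and CCL2 secretion through TLR4, and lipoxin needs its own working pathway to damp that response. Could the treatment lower concentrations anyway by killing cells? Ethanol at 0.035% is about 6 mM, more than tenfold below levels that usually harm cultured cells, and the vehicle wells receive as much as the top dose. Lipoxin at 100 nM or less isn't expected to be toxic either, so cell numbers should be comparable.

Both chemokines will therefore be flat across the doses. They will be high with lipopolysaccharide, matching vehicle at 1, 10 and 100 nM within replicate scatter, and will stay at each donor's baseline without it.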